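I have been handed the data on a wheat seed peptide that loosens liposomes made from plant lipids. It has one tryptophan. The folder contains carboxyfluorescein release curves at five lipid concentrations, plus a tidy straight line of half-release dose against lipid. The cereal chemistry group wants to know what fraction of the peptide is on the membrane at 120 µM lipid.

That line gives only an apparent partition coefficient, possibly severalfold above a fluorescence value, however well it fits. Evidence for this gap is narrow, so I should measure binding myself. I will record tryptophan spectra with dye-free liposomes under the release conditions, subtract blanks, and fit two log-normal bands, fixing the free band's position and width from peptide in buffer. Free peptide F is the reference concentration times the sample-to-reference free-band amplitude ratio. For total peptide P, the bound fraction is 1 − F/P. Each condition needs measuring, since partitioning can rise and fall with either concentration.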